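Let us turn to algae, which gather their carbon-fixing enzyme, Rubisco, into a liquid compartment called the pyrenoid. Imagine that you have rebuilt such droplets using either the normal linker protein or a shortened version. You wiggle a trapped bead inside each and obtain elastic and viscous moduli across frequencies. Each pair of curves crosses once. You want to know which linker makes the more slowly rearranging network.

You will be tempted to invert each crossing frequency. But if fast conformational motion contributes over roughly a quarter as much viscosity as the network does, that number follows the fast motion. It can fall short severalfold or more and put your linkers in the wrong order.

Instead, fit both curves at once to two Maxwell components, G′ + iG″ = iωη₀/(1 + iωτ₀) + iωη₁/(1 + iωτ₁), where ω is angular frequency. Each component has a viscosity η and a time τ. Compare the slower times, and trust only differences that exceed their uncertainty.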